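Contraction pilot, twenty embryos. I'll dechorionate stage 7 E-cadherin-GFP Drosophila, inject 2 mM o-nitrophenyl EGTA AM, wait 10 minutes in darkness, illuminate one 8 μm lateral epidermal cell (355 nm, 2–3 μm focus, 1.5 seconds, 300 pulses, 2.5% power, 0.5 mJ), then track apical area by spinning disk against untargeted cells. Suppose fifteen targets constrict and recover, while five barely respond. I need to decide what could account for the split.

The AM ester has to reach the cell, be cleaved by esterases and bind calcium before the flash can release anything. Ten minutes after a local injection, loading will vary with the volume delivered and the distance from the needle. Photolysis will vary too, since embryo curvature and mounting shift a 2–3 μm focus relative to the apical cortex. Calcium responses tend to be steep, so modest differences in release could separate clear constriction from almost none.

The cells also differ. Lateral cells at stage 7 are beginning germband extension, and their myosin levels and apical areas fluctuate. A weak stimulus could be lost in a cell that is expanding or being pulled by its neighbours.

Could the fifteen simply be laser wounds? Recovery with continuous E-cadherin outlines would argue against serious injury, and buffer-injected embryos given the same flash would establish that the response needs the cage. The untargeted cells already tell me how much constriction is spontaneous.

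For each embryo I'll record injection distance, focal depth, age and the area trend before the flash. Failures far from the needle or off the intended plane would implicate dose, whereas failures that track age or prior expansion would implicate cell state, though five cases can only suggest a pattern.

Fifteen of twenty is a reasonable yield for this method. The likeliest explanation is ordinary variation in loading and focus, leaving five cells with too little released calcium to constrict.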